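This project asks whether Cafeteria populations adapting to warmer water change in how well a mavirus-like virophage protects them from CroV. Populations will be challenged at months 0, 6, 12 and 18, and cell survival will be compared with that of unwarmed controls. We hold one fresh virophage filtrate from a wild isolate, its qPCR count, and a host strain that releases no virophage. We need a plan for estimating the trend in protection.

The trend is interpretable only if every challenge uses the same infectious virophage. Frozen filtrate reportedly loses infectivity, which would mimic declining protection, while reinducing the wild isolate could change the variant mixture.

We will therefore first bank the virophage in cells. Filtrate passed twice through 0.22 µm filters will be added, without CroV, to the nonreleasing strain. After a week of integration, cultures with 0.1–0.3 polymerase B copies per genome will be cloned by dilution. Carriers and unmodified cells will be cryopreserved.

One clone will supply every challenge, including month 0. We will induce it with CroV, then amplify once in unmodified cells at multiplicities of at most 0.01 for virophage and 0.1 for CroV. Each harvest will be filtered twice, refrigerated and used within two weeks.

Because storage performance is poorly documented, full recovery will be tested beforehand. Every batch will be sequenced and checked for CroV-dependent multiplication.

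Protection will be survival with both viruses minus survival with CroV alone. We will estimate the temperature-by-time interaction, with population as a random effect. Conclusions will apply to the cloned variant.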